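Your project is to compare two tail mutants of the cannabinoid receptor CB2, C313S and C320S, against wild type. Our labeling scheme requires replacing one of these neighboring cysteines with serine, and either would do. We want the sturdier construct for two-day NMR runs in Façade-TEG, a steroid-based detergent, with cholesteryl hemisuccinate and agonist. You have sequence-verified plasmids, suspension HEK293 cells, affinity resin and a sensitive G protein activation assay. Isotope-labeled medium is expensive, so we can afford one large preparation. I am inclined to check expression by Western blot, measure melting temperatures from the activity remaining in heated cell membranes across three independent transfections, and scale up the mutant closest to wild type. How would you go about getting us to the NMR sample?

What does the winning construct have to survive? It must stay folded for two days in Façade-TEG with cholesteryl hemisuccinate and agonist, so I need to know whether melting in cell membranes predicts that.

A bilayer supplies lateral packing and a surface against which the receptor's short eighth helix and adjoining tail can rest. These cysteines lie in that region, where hydrophobic contacts or palmitoylation can provide anchoring. Serine is more polar and cannot form the palmitoyl thioester. A membrane may compensate for a lost anchor, whereas a small steroid micelle may not. Both mutants could thus melt like wild type in membranes yet differ after extraction. Three transfections would sharpen the membrane measurement without revealing that difference, and brief heating also says little about slow aggregation.

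Could expression differences distort the choice? Normalizing each sample to its own starting activity largely removes them. A Western blot counts misfolded receptor too, so it serves only as a rough yield check. Might a tail mutation alter G protein coupling and mimic instability? A constant coupling difference cancels in the same ratio, provided the assay is in its linear range.

Is testing in detergent too costly, then? Isotopes hardly affect stability, so ordinary medium will do, and a sensitive activity assay needs little protein. The cells and resin are already available.

I would purify small unlabeled batches of wild type and both mutants from three transfections into the exact NMR mixture, hold them at the acquisition temperature as near the intended concentration as practical, and follow activity over 48 hours. Because detergent can disturb G protein activation, I would return every aliquot to lipid in the same way before assaying it. I cannot predict the winner, but I am fairly sure that membrane melting alone risks hiding a difference that matters. The labeled medium should go to the mutant that best retains activity after two days, with functional yield breaking a tie.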